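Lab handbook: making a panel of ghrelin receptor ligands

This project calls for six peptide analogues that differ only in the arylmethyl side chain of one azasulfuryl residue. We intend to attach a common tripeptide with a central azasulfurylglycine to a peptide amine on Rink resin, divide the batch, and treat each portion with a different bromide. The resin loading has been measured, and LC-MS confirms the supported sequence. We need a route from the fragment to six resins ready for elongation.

**Put Fmoc on the sulfonyl-bound hydrazide nitrogen before activating the acid.** If that nitrogen carries hydrogen, most chains may receive only the fragment's N-terminal residue. Leaving out base is no remedy, since carbodiimide alone can cause sulfahydantoin formation. The evidence comes from one peptide family, so check your own products as described below.

Use room temperature except where specified.

1. Make the tripeptide as its N-terminal Alloc, tert-butyl ester derivative. Alloc withstands both piperidine and alkylation.
2. Add Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane. Stir for 1 hour at 0 °C and 18 hours at room temperature, then chromatograph. Budget for losing about a third. Allyl and phenylsulfonylethyl are poor substitutes because they resist removal.
3. Free the acid with 1:1 TFA/dichloromethane for 1.5 hours. Both carbamates survive.
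4. Couple for 18 hours in DMF with 1.25 equivalents each of acid, diisopropylcarbodiimide and HOBt. Cap with acetic anhydride now, while Fmoc shields the nitrogen.
5. Examine a cleaved sample by LC-MS, because deletion also gives a negative Kaiser test. The deletion product keeps Alloc and falls below the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass.
6. Uncover the alkylation site with 20% piperidine in DMF, twice for 30 minutes.
7. Divide the resin. Treat each portion with its bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each) in DMF for 18 hours. Expect half to three quarters to be monoalkylated. Compare unalkylated and dialkylated LC-MS peaks before repeating, since further treatment can add a second group.
8. Remove Alloc using Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours. Wash with 0.5% sodium diethyldithiocarbamate to clear palladium before elongation.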